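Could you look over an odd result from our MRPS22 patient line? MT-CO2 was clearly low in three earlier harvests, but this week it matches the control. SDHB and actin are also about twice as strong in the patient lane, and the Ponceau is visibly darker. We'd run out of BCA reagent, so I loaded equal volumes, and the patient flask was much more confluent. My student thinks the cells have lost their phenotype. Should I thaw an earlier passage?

No, I wouldn't thaw yet, because this looks like uneven loading. Ponceau, actin and SDHB all say that the patient lane had more protein, as you'd expect from the fuller flask. An equal MT-CO2 band from twice the material means roughly half the control level, so the defect is probably still there on this very blot. You can show your student today by comparing MT-CO2 to SDHB ratios across all four harvests, using unsaturated exposures.

For a clean answer, rerun the same lysates once the BCA arrives, at 10 to 20 µg per lane. If you can't wait, halve the patient volume or adjust it using whole-lane Ponceau densitometry. Include the control at 100%, 50% and 25%, which shows whether the signal is linear and lets you read off the residual level. Warm the samples at 37°C rather than boiling them, since hydrophobic mtDNA-encoded subunits tend to aggregate.

If the corrected deficit is milder than before, the next suspect is confluence, because cells that have stopped dividing may accumulate respiratory complexes despite slow translation. Harvest both lines at 70 to 80% confluence, at similar passage and a day after feeding. Probe for MRPS22 or another small subunit protein too if you can, as that is closer to the primary defect.

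Thaw an earlier vial only if MT-CO2 still looks normal in that matched harvest. MRPS22 is nuclear, so the variant can't drift away as a heteroplasmic mtDNA mutation can, and I'd first sequence it in the current culture to exclude a mix-up with control cells. Meanwhile, keep the line growing with pyruvate and 50 µg/mL uridine.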